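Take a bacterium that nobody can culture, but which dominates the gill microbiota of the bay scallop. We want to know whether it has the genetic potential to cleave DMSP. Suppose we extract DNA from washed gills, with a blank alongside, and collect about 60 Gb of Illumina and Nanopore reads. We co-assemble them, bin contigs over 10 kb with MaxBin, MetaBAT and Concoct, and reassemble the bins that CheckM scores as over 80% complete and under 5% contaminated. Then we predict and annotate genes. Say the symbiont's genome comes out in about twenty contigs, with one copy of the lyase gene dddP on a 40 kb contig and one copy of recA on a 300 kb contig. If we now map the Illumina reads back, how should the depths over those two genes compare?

Read depth follows the number of copies of a sequence in the extract, so two single-copy genes on one chromosome should be covered about equally. We might wonder whether the dddP contig really belongs to another gill organism and was swept into the bin. However, 40 kb gives the binners ample sequence for judging composition, and they also use coverage. Because the symbiont dominates the microbiota, a fragment from a minor resident would have much lower depth and stand apart. An intruder would have to resemble the symbiont in both abundance and composition, and then persist through reassembly with long reads, which is unlikely here.

The different contig lengths do not matter, since depth is counted per base. Local GC content and, in growing cells, distance from the replication origin may shift the values modestly. We should therefore find about the same depth over dddP and recA, a ratio near 1:1, as expected for a symbiont that carries one copy of each and has the genetic potential to cleave DMSP.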